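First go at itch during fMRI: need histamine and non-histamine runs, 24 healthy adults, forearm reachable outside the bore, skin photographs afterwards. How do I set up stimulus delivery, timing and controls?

I would use histamine iontophoresis and cowhage spicules, with one application per run and two visits in counterbalanced order. Neither itch switches off on demand, so plan around a slow rise and decay.

Deliver 1% histamine dihydrochloride in methylcellulose gel through a roughly 1 cm anode at 1 mA for 20 seconds. Unless your MR physicist approves the equipment, use a 1% skin prick instead, with the lancet cleared too. For cowhage, rub 40 to 45 precounted spicules into about 4 cm² of volar forearm for 45 seconds. Surround the site with tape to catch strays, and cushion the arm so rubbing does not move the head.

Record two minutes of baseline, apply the stimulus, and continue for eight to ten minutes. Itch usually starts within a minute and peaks at one to three minutes. Pseudo-continuous arterial spin labelling suits this time course. With BOLD, use ratings as a regressor, model application separately, and relax the high-pass filter, since the default can remove your effect. Collect itch ratings with the other hand every 20 to 30 seconds, and pricking and burning ratings after each run.

Use vehicle with identical current or prick, and autoclaved spicules, as controls with the same rating task. Run the control first on a separate site to avoid lingering itch, accepting some order confounding, and keep participants blind. If you need a single visit, alternate arms and allow at least 20 minutes for itch to subside. Strip spicules off with tape afterwards.

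Photograph at baseline and a fixed 10 to 15 minutes after application, with a ruler and constant lighting. Do this on the scanner table, since flare may fade before the session ends. Expect wheal and flare with histamine and little with cowhage.

Finally, hold a mock scanner visit to exclude weak responders, match intensities and practise not scratching. Recruit about 30 to keep 24, and require a week without antihistamines.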